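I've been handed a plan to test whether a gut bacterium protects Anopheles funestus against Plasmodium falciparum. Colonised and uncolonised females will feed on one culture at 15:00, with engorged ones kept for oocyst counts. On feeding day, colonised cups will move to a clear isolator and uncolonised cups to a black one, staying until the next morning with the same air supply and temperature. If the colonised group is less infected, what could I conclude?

The equipment that keeps my groups apart also gives them different surroundings. A comparison like that carries two changes at once. I can match when the animals eat and how much, yet still be left with an environmental effect that works some other way.

The black isolator puts my controls in the dark, while the clear one lets daylight hours proceed as usual. If darkness favours infection here, I'd see fewer oocysts in the colonised group even with a useless bacterium. I could conclude only that the two combinations of bacterium and housing differ.

My grounds come from a relative, Anopheles coluzzii. Keeping it dark from a few hours before the feed until morning raises oocyst prevalence and intensity, despite an identical feeding hour and similar meals. With the mechanism unknown, I can't assume that A. funestus responds likewise, but neither can I count on engorgement to make my groups comparable.

I'll make both isolators lightproof from three hours before feeding until about 18 hours after, and feed both groups under foil. Separately, I'll divide uncolonised females between dark and lit cups in one incubator over several feeds, checking meal sizes in a subsample. If my suspicion is right, the dark cups should have more oocysts.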